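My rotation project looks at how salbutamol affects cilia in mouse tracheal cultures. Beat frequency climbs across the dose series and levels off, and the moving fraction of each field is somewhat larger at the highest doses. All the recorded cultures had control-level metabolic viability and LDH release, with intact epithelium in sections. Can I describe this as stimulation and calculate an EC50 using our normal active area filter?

Frequency and moving fraction are calculated from the same pixel fluctuations, so they can mislead together when a treatment destroys the epithelium. A rise at high doses would deserve suspicion if those cultures were dying. Yours were viable and intact at every dose, according to tests independent of the video. You can therefore interpret the rise as stimulation. Apply your normal filter, fit a four-parameter logistic curve to frequency against log concentration with each culture as a replicate, and give the EC50 alongside the maximum increase over vehicle.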